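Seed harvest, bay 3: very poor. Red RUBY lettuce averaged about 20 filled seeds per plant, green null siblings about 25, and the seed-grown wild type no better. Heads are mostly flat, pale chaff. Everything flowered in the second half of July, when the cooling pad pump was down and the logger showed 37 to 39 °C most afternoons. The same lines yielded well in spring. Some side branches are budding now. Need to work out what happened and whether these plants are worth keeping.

This was almost certainly heat sterility, and the plants are worth keeping. Lettuce seed set falls off above about 30 °C, and afternoons of 37 to 39 °C are enough to damage developing pollen and young seed, leaving flat, empty chaff. The nulls and seed-grown wild type failed too, and the same lines yielded in spring, so nothing points to RUBY or tissue culture. I wouldn't read anything into 20 seeds versus 25.

The new side branches should set seed if they develop in the cool. First I need to confirm that the pump is working and the bay holds about 22 to 27 °C by day and 16 to 20 °C at night, measured at flower height. If it can't, the most important lines go into a chamber. Then I'll collect any remaining filled seed, cut off the spent branches, keep the healthy leaves, and water evenly with a half-strength feed weekly. Aphids and thrips need checking on the soft growth, and any bags should be mesh so they don't trap heat.

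Buds that formed during the hot spell may still fail, so the first few heads won't be a fair test. I'll tag flowers weekly on all three groups and open a few heads 10 to 14 days later. Around ten or more plump seeds per head means they've recovered, with harvest about three weeks after flowering. If heads are still empty after three cool weeks, I'll check freshly opened flowers for pollen and look inside the heads for insects or mould.

The July seed stays, dried and labelled as heat stressed. It may be weak or more dormant than the spring lot, so I'll germinate it at 18 °C after two or three days of moist chilling. For any line where I need a proper bulk, I'll sow a few spring seeds now, since a second flush will be smaller and replacements take about four months. The bay also needs a high-temperature alarm at 30 °C.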